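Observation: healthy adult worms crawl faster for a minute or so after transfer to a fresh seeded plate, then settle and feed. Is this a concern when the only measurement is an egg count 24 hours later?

No. A brief burst of speed is a normal response to being picked, and a minute or so is negligible in a 24-hour egg count. Transfer all groups the same way and carry on, with no settling period needed.

Do count larvae along with the eggs if you want total output, since at 20°C those laid in roughly the first half of that period will already have hatched.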